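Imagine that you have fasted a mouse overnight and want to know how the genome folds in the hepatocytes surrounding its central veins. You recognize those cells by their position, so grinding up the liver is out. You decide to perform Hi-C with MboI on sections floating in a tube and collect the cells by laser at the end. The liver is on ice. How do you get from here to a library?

Your biggest decision is thickness, and the answer is about 10 µm. Instinct says to cut 50–100 µm and treat the sections gently so that nothing tears. But MboI digests such sections poorly, and ends that were never cut cannot be ligated. The enzyme may struggle to diffuse through crosslinked tissue, though that explanation is untested.

Let fixation provide the toughness. Put small blocks in 1% paraformaldehyde for 4 h at 17°C, and quench with glycine. Less than 3 h leaves liver too soft, while days in 4% shut out even micrococcal nuclease. Clear nucleosomal bands from that nuclease tell you the fixation is suitable. They cannot vouch for thickness, because it cuts thick sections too.

Now cut at 8–10 µm on a vibratome in ice-cold PBS, beginning at 0.5 mm/s and 0.75 mm amplitude. Lyse for 20 min on ice in buffer with 0.2% Tween-20. Give the sections a full hour in 1.2% SDS at 65°C. Yes, they survive, and it helps digestion. Follow with 1% Triton X-100 for 15 min at 37°C. Digest with MboI overnight at 37°C, fill in with biotin for 2 h at 37°C, and ligate for 8 h at 25°C. Only then do you stain and dissect.

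You have sliced through nuclei, so count two profiles as one cell, and collect at least 600 or so profiles. Divide your DNA mass by 6 pg to get diploid equivalents. Budget roughly 300 equivalents for 200 kb resolution, or 1,500 for 40 kb. After deduplication, hope for two thirds or more valid pairs, mostly within chromosomes.

Finally, the cutoff rests on one tissue, enzyme and fixation. Whenever you change these, try several thicknesses with your actual restriction enzyme. On a gel, you want a shorter smear after digestion and a sharp, high band after ligation.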